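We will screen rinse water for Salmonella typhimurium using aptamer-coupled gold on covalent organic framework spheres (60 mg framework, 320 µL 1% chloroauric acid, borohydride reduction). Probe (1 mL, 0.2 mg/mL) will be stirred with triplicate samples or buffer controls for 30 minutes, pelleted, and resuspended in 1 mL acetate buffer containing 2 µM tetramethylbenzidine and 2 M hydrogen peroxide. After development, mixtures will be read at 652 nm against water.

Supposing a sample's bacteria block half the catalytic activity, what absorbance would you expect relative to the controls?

My first thought is half the absorbance, but that requires colour to track catalytic rate, so I'll check the amounts. One millilitre of 2 µM tetramethylbenzidine contains only 2 nmol, against a millionfold excess of peroxide. With an extinction coefficient of about 39,000 per molar per centimetre, the blue product can give at most roughly 0.08 absorbance in a 1 cm cell.

The preparation is roughly 3% gold, giving about 30 nmol per tube, probably with several nanomoles at the surface. Around one turnover per surface atom would exhaust the dye, so a half-blocked probe will probably reach nearly the same endpoint as the control.

Could the gold's own colour interfere? At roughly 5 µg/mL, even aggregated gold should add only a few hundredths, which matters only because the signal is so small. The suspended framework probably scatters more, and a water blank removes neither contribution.

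I therefore expect about the same absorbance as the controls, making a contaminated sample look negative. I would check whether 2 mM was intended, raise the dye to around that level, and read while colour is still rising linearly, subtracting a probe blank without dye. Only then should half the activity give about half the corrected absorbance.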